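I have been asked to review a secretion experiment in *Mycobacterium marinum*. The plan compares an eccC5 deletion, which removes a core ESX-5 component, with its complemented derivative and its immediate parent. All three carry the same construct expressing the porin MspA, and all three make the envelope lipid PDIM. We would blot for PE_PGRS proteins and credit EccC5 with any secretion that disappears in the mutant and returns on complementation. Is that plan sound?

I will recommend running it as written. My concern with a viable ESX-5 core mutant would be an unexplained difference in its background. In *M. tuberculosis*, such mutants can keep their PDIM yet remain hypersensitive to ampicillin plus clavulanic acid after complementation, so an unexpected survivor calls for drug plates on the parent, mutant and complemented strain.

This survivor is expected, though. MspA permeabilizes the *M. marinum* envelope and permits otherwise lethal ESX-5 deletions. The parent carries the same construct, so that deliberate change is present on both sides of the comparison. A porin-free wild type would have been the wrong reference, but the plan already uses the right one, and ordinary complementation reasoning holds.

I will ask for cultures harvested at the same density, equal loading and the normal lysis control. If PE_PGRS secretion is present in the parent, lost in the deletion and restored by the gene, we will conclude that it requires EccC5 in this background. I am approving the design.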